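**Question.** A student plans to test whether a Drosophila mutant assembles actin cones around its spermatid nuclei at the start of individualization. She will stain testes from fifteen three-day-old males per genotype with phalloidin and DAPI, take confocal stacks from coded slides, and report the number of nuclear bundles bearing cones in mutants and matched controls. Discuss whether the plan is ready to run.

**Model answer.** Observer bias is the usual objection to visual scoring, but the slides are coded.

The plan also relies on an early structure in a process with several stages. Such evidence overstates success when the conclusion concerns a later stage that can fail independently. In fly testes, coordinated cones and large bulges, even in fertile males, can accompany failed individualization in about half the cysts. A claim of normal individualization therefore needs electron microscopy of mature cysts, with enclosure and cytoplasm removal assessed separately.

For that error to arise, there must be further steps between what is seen and what is claimed. Here there are none. The student asks whether cones assemble at the nuclei, and her two stains display precisely that.

The plan is ready. She should stain both genotypes together, image them with the same settings, count cone-bearing bundles with the male as the replicate, and report the result as cone assembly.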